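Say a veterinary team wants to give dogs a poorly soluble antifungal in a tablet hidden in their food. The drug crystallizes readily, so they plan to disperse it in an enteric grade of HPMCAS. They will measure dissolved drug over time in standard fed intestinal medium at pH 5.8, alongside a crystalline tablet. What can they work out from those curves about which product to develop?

An enteric polymer dissolves as its acid groups ionize, and ionization falls with pH. Release can therefore have a threshold, which one curve cannot locate. Some dispersions that supersaturate at 5.8 reach only crystalline solubility slightly below it. That is a reason to check this untested product.

Calculate S = C/Cs, dissolved concentration divided by crystalline solubility in the same medium, loading about twice Cs. Compare both tablets at pH 5.0 and 5.8. If only the dispersion falls, add 5.5 and 6.0, then dose matched tablets in fed and fasted dogs before choosing.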